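Smooth nerve endings in a fixed fly brain invite the conclusion that they were smooth in life. Certain clock neurons actually bristle with fine protrusions, which vanish during fixation, probably because such thin membranes are hard to stabilise. The main branches survive.

Sea urchin embryos offer equally false comfort. After routine fixation, staining finds the protein Ephrin in the correct tissue, although the threadlike extensions carrying most of it are gone. Both specimens pass a check that is blind to the damage.

**Exercise**

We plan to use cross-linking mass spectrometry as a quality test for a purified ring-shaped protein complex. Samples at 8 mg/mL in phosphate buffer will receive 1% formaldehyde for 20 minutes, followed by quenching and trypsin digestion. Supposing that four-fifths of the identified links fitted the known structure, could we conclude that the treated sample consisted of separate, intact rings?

**Solution**

One surviving feature is being asked to vouch for a whole processed specimen. Preservation can rearrange material at one scale while sparing another. Here, short-range links are like the surviving branches or the correctly stained tissue, while ring shape and separation go unexamined. Neighbouring residues can remain neighbours inside a clump, so most links may fit even in a damaged sample. We could certify aggregates as intact rings.

Within 10 minutes, the 1% formaldehyde used for cells can aggregate purified proteins and disorder their assemblies. Replace it with fresh BS³, which at 1-10 mM has little effect on small-angle X-ray scattering for up to an hour. Start at 1 mM for 30 minutes and quench with 20-50 mM Tris. Alternatively, use 0.1% formaldehyde for 10-20 minutes, accepting severalfold fewer links. Confirm that treated and untreated scattering curves overlap before interpreting the links.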